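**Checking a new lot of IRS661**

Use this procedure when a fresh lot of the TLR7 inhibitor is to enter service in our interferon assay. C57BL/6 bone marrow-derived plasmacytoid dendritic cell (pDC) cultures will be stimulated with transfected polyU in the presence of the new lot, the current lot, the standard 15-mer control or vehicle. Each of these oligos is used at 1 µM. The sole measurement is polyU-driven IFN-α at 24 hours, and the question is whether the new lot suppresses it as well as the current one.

The signal in this assay arises when polyU reaches endosomes and engages TLR7, causing pDCs to secrete IFN-α. IRS661 inhibits that response, while the control shows how much interferon the stimulated cells make in the presence of an unrelated oligo.

The 15-mer is unsuitable for some neighboring uses. Without agonist, it induces IL-6 and some IFN-α, and it induces IFN-α with LyoVec alone. It also increases the IL-6 response to polyU, and at 5 µM it reduces the interferon response. This procedure reads only polyU-driven IFN-α at 1 µM, where the 15-mer has little effect, so the standard control serves.

1. Plate all conditions in replicate from one cell suspension. Interferon output varies between cultures, and the lots must be compared on equal terms.
2. Confirm the stock concentrations and add each oligo to 1 µM. A dilution error could pass for a difference in potency, and the control's suitability depends on this dose.
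3. Add the same volume of vehicle to the wells without oligo. These define the uninhibited response.
4. Prepare one batch of polyU complexes and distribute it across all four groups. A shared mix keeps delivery consistent.
5. Keep a few additional wells with transfection reagent but no oligo or polyU. They supply the background and let you confirm that stimulation worked.
6. Harvest every supernatant at 24 hours. Cytokine accumulates over time, so uneven collection would bias the comparison.
7. Measure IFN-α on one ELISA plate, at dilutions within the standard curve. Saturated readings would understate inhibition.
8. Subtract background and calculate percent inhibition for each lot as 100 × (1 − IFN-α with IRS661 ÷ IFN-α with the 15-mer). This gives both lots the same reference.

Keep the 15-mer for this check, and accept the new lot if its inhibition agrees with the current lot's within the assay's normal variation.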